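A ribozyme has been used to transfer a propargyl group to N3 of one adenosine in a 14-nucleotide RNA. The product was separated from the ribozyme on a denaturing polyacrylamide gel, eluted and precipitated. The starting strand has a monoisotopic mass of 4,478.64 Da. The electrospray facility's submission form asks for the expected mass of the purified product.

The measured mass records both the reaction and the workup. Propargylation adds 38.02 Da, as seen in crude samples, but also makes C2 electrophilic. Water opens the ring (+18.01), and the resulting formamide loses its formyl group (−27.99). After gel purification, both steps appear essentially complete, so the net shift is +28.03 Da, rather than +38 or +56. Enter 4,478.64 + 28.03 = 4,506.67 Da. This aminoimidazole product still clicks. Because the pathway is inferred and its rate unknown, submit a crude aliquot too, and look for a 10 Da drop on purification.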